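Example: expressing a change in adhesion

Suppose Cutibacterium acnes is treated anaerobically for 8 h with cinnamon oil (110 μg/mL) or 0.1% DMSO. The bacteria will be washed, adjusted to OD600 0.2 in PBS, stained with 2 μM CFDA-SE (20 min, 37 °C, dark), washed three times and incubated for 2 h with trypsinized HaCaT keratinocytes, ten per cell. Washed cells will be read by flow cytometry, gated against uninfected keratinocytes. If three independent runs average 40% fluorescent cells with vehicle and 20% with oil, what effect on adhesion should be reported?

I'm counting keratinocytes that carry enough labelled bacteria to cross a fluorescence gate, so my first question is whether unstained bacteria could distort the comparison. CFDA-SE enters cells, is activated by esterases and attaches covalently to proteins. It generally labels Gram-positive bacteria well, though some may stay dim. If I miss the same fraction in both arms, both percentages fall, but their ratio changes little. For example, with random attachment and only 80% of bacteria detectable, the real figures would be about 47% and 24%, which is still essentially a halving.

Unequal labelling would matter more, since the oil comes before the dye. How unequal would it need to be? Under the same rough model, 40% and 20% positive correspond to 0.51 and 0.22 detectable bacteria per cell. The oil would have to make more than half of the otherwise detectable bacteria invisible to explain the whole result. That is conceivable with severe damage, but nothing given indicates it. The oil is washed away before staining, the esterase reaction doesn't require growth, and bound dye doesn't simply leak out. Running the two stained suspensions through the cytometer would be an easy confirmation, but I wouldn't assume a loss that large.

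I also wonder whether growth inhibition simply leaves fewer bacteria to attach. Matching the optical density after treatment and adding ten per cell largely deals with that, and any remaining mismatch is unlikely to be twofold.

I would report that cinnamon oil pretreatment reduced adhesion by about 50% relative to vehicle, measured as the proportion of keratinocytes carrying fluorescent bacteria. That is a fall from 40% to 20%, or 20 percentage points, with adhesion at 50% of control.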